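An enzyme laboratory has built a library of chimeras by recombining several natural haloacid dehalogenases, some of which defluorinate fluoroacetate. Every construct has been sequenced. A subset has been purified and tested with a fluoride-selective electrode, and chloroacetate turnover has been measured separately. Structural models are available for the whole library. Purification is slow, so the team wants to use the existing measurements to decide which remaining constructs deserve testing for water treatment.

Each electrode result supplies a label y, equal to 1 for defluorination and 0 for a working enzyme that only dechlorinates. Under fixed conditions, y = f(a, r), where a represents the active-site residues and r represents everything else, including the C-terminus.

Matching active sites assumes that r is irrelevant. Yet a different tail can change specificity, and recombination exchanges just such segments. Simulated pocket compactness and clade membership each compress the protein into a summary that does not reliably track y. We therefore estimate P(y = 1 | a, r) directly from the assays.

To represent both terms, align complete sequences with structural guidance. Constant columns carry no information, so delete them. For each remaining position and residue, define a feature equal to 1 when present and 0 otherwise. Since positions may interact, fit a 1,000-tree random forest, tuned by cross-validation.

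Shared ancestry inflates apparent accuracy, so withhold related constructs together and compare against nearest-homolog labels. Purify mainly diverse high scorers, or choose for diversity if neither predictor works. Validation is sparse, especially for chimeras, so test some low scorers too.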